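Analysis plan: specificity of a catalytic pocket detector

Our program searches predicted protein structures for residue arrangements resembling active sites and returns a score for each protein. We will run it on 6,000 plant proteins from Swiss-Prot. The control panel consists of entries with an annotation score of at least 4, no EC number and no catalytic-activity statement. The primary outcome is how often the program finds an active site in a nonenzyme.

Controls will be graded before scores are unblinded. Even a thoroughly annotated entry may record catalysis only in other fields, so counting every hit as an error could penalize correct detections.

We will collect current names, families, EC numbers, reactions, Gene Ontology (GO) terms, qualifiers and cautions for every control. After screening for inhibitors, pseudoenzymes and noncatalytic subunits, we will assign these grades:

- Enzymes have an explicit EC, reaction or catalytic GO annotation.
- Likely enzymes have only name, family or tentative evidence.
- Nonenzymes have a recognized noncatalytic role and no catalytic evidence.
- Uncertain proteins have insufficient or conflicting evidence.

We will read examples to refine the rules, then tabulate each grade's size, mean score and hit fraction. The panel-wide result will be called the hit rate among proteins lacking enzyme annotation. Beside it will appear the nonenzyme rate, with and without uncertain proteins.

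Enrichment of hits in the enzyme grades will suggest mislabeled controls. It cannot prove activity, because homology-based annotations and structural matching may be misled by the same resemblance.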